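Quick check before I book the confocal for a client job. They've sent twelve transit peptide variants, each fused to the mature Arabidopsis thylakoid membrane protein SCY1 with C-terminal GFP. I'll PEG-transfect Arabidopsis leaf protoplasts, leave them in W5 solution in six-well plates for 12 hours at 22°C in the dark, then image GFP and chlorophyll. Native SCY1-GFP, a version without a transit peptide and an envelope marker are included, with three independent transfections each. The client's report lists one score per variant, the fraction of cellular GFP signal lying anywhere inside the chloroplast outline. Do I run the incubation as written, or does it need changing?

It helps to follow one fusion protein from the moment it is made. The plasmid enters during PEG treatment, and the washes remove leftover DNA and some damaged cells. That changes how many green cells you find, but your score is a fraction within each cell, so uneven transfection matters little. Twelve hours at 22°C is normally enough for GFP to accumulate and mature, and W5 keeps protoplasts intact for that long.

Next, the precursor must cross the envelope, and you might wonder whether darkness starves this step. Import needs ATP, but chloroplasts in a living cell can obtain it through respiration, so import continues in the dark. Meanwhile, a poorly imported precursor may aggregate in the cytosol or be degraded. Degraded protein is never counted, which could flatter a weak variant, but lighting the plates would not remove that limit. Your score describes where the surviving signal sits, and the construct without a transit peptide shows what failure looks like.

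Once inside, SCY1 still has to reach the thylakoid and insert. Light could plausibly affect this stage, and that would matter if the client wanted thylakoid delivery measured. Here, however, protein in the stroma, inner envelope or thylakoid all falls within the same outline, so moving between them leaves the score unchanged. Protein stuck on the outer surface could also be counted, but your envelope marker shows what such a rim looks like, and a different incubation would not resolve it better.

Finally, the cells are transferred to the microscope. Burst ones drop out, but every construct gets the same handling, and three independent transfections will show how much the scores wander. Native SCY1-GFP tells you whether the whole route worked under your conditions.

Run the incubation as written, for 12 hours in W5 at 22°C in the dark, and book the confocal. I am confident it suits the score your client has asked for.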